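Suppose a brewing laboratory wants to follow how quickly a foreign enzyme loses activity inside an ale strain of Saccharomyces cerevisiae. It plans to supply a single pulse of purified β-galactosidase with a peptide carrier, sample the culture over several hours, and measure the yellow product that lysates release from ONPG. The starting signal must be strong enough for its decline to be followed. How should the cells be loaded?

Color accumulates in proportion to active enzyme and reaction time. Normalizing for the amount of cells gives:

Activity = OD420/(minutes × assay volume in mL × OD600).

A standard curve converts this to enzyme amount. That amount includes both internal and surface enzyme, so the task is to raise the first and remove the second.

If the wall limited entry, removing it would raise the internal share. Yet with Xfect peptide, intact S. cerevisiae acquires about as much activity as spheroplasts do, despite the enzyme's 465 kDa mass. How it crosses is unknown, but digestion offers no demonstrated return for the labor and fragility.

What does move the signal is chiefly the suspension buffer, along with growth phase. In Candida utilis, early-log cells in MES give two to three times the activity of the ordinary PBS procedure. These steps follow:

1. Grow in YPD to an OD600 under 1, diluting and regrowing if you overshoot.
2. Wash the intact cells into salt-free 10 mM MES, pH 6.0, at 4 × 10⁷ per mL.
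3. Let 4–5 µg of enzyme complex with Xfect for 30 minutes at room temperature.
4. Combine with cells for 60 minutes at 30°C.
5. Wash with PBS and allow 30 minutes in YPD at 30°C for recovery.
6. Treat each sample with 1% trypsin in PBS for five minutes at 37°C, then wash, lyse and assay beside a control given enzyme alone.
7. Briefly expose separate cells to 50 mM citrate, pH 4.0, return them immediately to PBS, and image with a titrated, permeant fluorogenic substrate. The rim should fade while the interior stays bright.

For an ale strain these conditions are only a starting point. Test MES and PBS at both early and mid-log phase, and assay free enzyme in each buffer to distinguish better catalysis from better delivery. Finally, internal enzyme may remain in endosomes, so establish its location before calling the decline cytosolic turnover.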